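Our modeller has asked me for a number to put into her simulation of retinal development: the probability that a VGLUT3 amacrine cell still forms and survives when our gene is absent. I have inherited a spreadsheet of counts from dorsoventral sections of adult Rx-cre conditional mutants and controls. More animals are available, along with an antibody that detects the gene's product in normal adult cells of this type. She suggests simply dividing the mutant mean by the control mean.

Her ratio is the right parameter only if all the tissue counted had lost the gene. I cannot assume that with Rx-cre, which can be fully effective on the nasal side and mosaic in other regions. The spreadsheet comes from a plane that leaves the nasal side out.

For a cell-autonomous effect, apparent loss is roughly true loss times the recombined fraction. If a third of the progenitors escaped, I could hand her a probability near one third when the real answer was zero. Her model would then contain a gene-independent route that does not exist. Here is what I need to do.

1. I will put an orientation mark on every eye before enucleating it and label the tube left or right.
2. I will stain oriented wholemounts for the protein and define the fully deleted region without reference to VGLUT3 counts. The nasal pattern is a qualitative finding from one colony, and our own staining takes priority. If deletion proves uniform, any matched plane will do.
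3. Assuming nasal retina is cleanest, I will embed one eye per mouse for nasotemporal cutting and retain sections close to the optic nerve head.
4. I will divide nasal mutant density by nasal control density at matching eccentricity. This is her parameter. I will list the temporal ratio separately and label it as mosaic tissue.
5. I will flatten the other eye and count two fields of about 0.045 mm² per quadrant, one central and one peripheral. Mean density times retinal area gives a total, but that describes these particular mice, escapers included, so I will keep the quadrant figures too.
6. I will check the loss with an independent marker, in case the cells have merely switched off VGLUT3.
7. I will double-label the remaining cells for our protein. Those that have it escaped recombination. I need to find cells without it before telling her that this type can persist without the gene.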